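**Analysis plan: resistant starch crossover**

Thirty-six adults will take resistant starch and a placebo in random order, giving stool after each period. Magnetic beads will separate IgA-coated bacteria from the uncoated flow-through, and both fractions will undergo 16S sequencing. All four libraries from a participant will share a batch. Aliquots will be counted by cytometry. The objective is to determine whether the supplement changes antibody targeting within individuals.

The natural first choice is a paired test on equally rarefied data. However, the balance of reads between bead and flow-through libraries can change between visits and can affect scores despite rarefaction. Pairing by participant does not cancel it. Because its magnitude and direction are poorly characterized, we will estimate its effect directly.

1. **Record the imbalance.** For every stool, we will calculate rel_depth = log2(bead reads / flow-through reads) before rarefaction and display it by treatment and batch. If treatments show little overlap, we will resequence to similar depths or label the contrast confounded.

2. **Score the taxa.** After rarefying, we will compute index = −(log pos − log neg)/(log pos + log neg), with pos and neg denoting bead and flow-through relative abundances plus a pseudocount. Taxa undetected in 75% or more of any batch's samples will be excluded.

3. **Test whole profiles.** PERMANOVA on Euclidean distances will assess rel_depth and batch. Treatment will be tested after both, with permutations restricted to each participant's visits, and thus to one batch.

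4. **Adjust every comparison.** We will fit index ~ treatment + rel_depth + period + batch + age + sex, with a random intercept for participant, and control false discoveries across taxa.

5. **Challenge the findings.** We will bootstrap whole participants, compare directions among batches, and plot hits against rel_depth within treatments. Hits will be reassessed as log2(pos/neg) with a pseudocount of half a read. Those lost after adjustment, at comparable imbalance, or on removing zeros will be considered unreliable. Batch-dependent environmental taxa in the flow-through will be flagged as possible contaminants.

6. **Present both models.** Starch could alter coating and thereby library yield, so adjustment might remove real signal. We will relate rel_depth to recovered cell counts and IgA+ percentage, and tabulate treatment effects with and without it.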